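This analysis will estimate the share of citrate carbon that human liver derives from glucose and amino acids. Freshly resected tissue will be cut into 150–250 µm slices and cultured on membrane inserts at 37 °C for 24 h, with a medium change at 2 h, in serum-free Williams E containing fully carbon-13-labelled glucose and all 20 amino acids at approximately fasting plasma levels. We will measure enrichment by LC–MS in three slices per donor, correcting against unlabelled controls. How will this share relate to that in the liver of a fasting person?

I first ask what is being matched. Glucose and amino acids are near fasting levels, but a share depends on every competing carbon source. A fasting liver also receives albumin-bound fatty acids from adipose tissue, along with lactate and glycerol, and fatty acid oxidation supplies most of its mitochondrial acetyl-CoA. Serum-free Williams E provides almost no fat.

Is that omission large enough to matter? Acetyl-CoA contributes two of citrate's six carbons directly, and more as the cycle turns. Fat oxidation also suppresses pyruvate dehydrogenase, restricting the entry of glucose and amino acid carbon by that route. If the labelled share of acetyl-CoA rose by 30 percentage points, purely as an illustration, citrate would gain at least ten. Stored triglyceride will cushion the loss, especially in fatty livers, but I cannot assume it replaces a continuous plasma supply for 24 hours. Missing lactate also removes a major competitor for the oxaloacetate portion.

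I can see an opposing error, because glycogen and protein breakdown release unlabelled glucose units and amino acids. Enrichment will therefore undercount the slices' total use of these compounds. Would the errors cancel? They arise from different processes and vary with each donor's stores, so any cancellation would be accidental. The unlabelled controls correct natural isotope abundance, but share the same missing fuels.

I expect the slices to overstate the share of citrate carbon that a fasting liver draws from circulating glucose and amino acids, by an amount this design cannot determine. I would report it as the contribution of medium glucose and amino acids under serum-free culture. To approach fasting conditions, I would run parallel slices with roughly 0.5 mM albumin-bound fatty acids, carnitine, about 1 mM lactate, and fasting levels of glycerol and hormones, or use fasting human serum while accounting for its unlabelled nutrients. The fall in citrate enrichment would show how much the medium matters.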